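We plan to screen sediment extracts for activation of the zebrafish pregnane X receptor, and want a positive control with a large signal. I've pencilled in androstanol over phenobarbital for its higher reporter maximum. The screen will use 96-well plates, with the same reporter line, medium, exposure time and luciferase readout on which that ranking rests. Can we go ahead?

Whenever a compound is chosen for its score in a model assay, I ask where that score will be applied. Carried into a different cell, with different metabolism and a different endpoint, a ranking can turn over. In primary zebrafish hepatocytes, for instance, the reporter gets the active concentrations about right, yet millimolar phenobarbital produces around twice as much testosterone 6β-hydroxylation as androstanol. Faster removal of the steroid may be why.

Such a reversal requires a change of system, and you are making none. Whatever your reporter cells do to androstanol is already reflected in the maximum you chose it for. Go ahead with androstanol at a concentration on its reporter plateau, alongside the usual vehicle wells on every plate.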